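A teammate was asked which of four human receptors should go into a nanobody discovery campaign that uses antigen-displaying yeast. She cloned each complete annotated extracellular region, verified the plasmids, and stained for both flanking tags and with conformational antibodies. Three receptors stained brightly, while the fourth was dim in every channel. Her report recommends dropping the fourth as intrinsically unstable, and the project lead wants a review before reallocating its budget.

Keep the fourth target until a trimmed construct has been tested. Its annotation may include hydrophobic membrane-proximal residues which, like a leftover native signal peptide, can strongly reduce both tags and all but remove conformational binding. She should delete such segments where they lie outside the fold and needed epitopes, run both versions through three inductions, and express each geometric mean relative to the trimmed one. Recovery implicates the boundaries, while restored tags with weak binding suggest instability as well. Support for this comes from one protein, so rescue is not guaranteed.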